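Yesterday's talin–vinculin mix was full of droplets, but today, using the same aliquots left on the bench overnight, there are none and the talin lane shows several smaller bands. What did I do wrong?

The talin has almost certainly been proteolysed during its night at room temperature. The linker between its head and rod is very easily cut, and a trace of co-purified protease or microbial growth is enough. Cleavage separates the binding sites that hold the droplet network together, so even partial degradation can abolish droplets.

Those aliquots can't be rescued, but your frozen stock is probably fine. Here is what I would do:

1. Thaw fresh aliquots of both proteins, put them on ice, and spin at about 20,000 g for ten minutes at 4 °C. Recheck the concentrations, then repeat yesterday's conditions exactly, with fresh buffer. If the droplets return, you can carry on.

2. Run fresh and bench samples side by side on a gradient gel. Intact talin is about 270 kDa, and bands near 220 and 50 kDa suggest cleavage between rod and head. Check the vinculin too, which is about 117 kDa when full length.

3. If you want to confirm which protein failed, mix fresh talin with old vinculin and vice versa. The vinculin could have lost activity while still looking intact on a gel.

4. If fresh talin is also clipped, or degrades during an experiment, repurify it by ion exchange and size exclusion. Work cold, with protease inhibitors at lysis and 1 mM EDTA after any nickel step. Check fractions on a gel before pooling, because the rod can elute close to the intact protein.

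5. If both fresh proteins look intact but give no droplets, check the final salt, pH and any crowder. Salt carried over from the protein stocks is easy to overlook and can suppress condensation.

From now on, snap-freeze single-use aliquots, store them at minus 80, and use them on the day you thaw them. Boiling a little of each protein in sample buffer at the start and end of a session gives you an easy check if this happens again.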